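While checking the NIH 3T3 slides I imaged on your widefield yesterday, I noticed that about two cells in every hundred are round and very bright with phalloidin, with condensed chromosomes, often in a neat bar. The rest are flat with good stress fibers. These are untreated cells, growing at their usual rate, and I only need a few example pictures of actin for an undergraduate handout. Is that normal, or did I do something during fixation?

That's normal, and your fixation is fine. Those cells are in mitosis, and the neat bar is the chromosomes lined up on the metaphase plate. Dividing cells take apart their stress fibers and round up with a dense actin cortex, which makes them look very bright with phalloidin, especially on a widefield microscope. About two in a hundred is typical for growing 3T3s.

For the handout, choose well-spread cells and set the exposure on their stress fibers, keeping the round ones out of the frame because they will saturate. A metaphase cell would also make a nice extra picture of how actin reorganizes for division. Just focus a few microns higher and shorten the exposure.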